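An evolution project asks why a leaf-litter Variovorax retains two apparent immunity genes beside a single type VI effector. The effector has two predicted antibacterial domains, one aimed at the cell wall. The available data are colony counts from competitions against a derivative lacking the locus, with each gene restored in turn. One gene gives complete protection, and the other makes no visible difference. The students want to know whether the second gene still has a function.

Most people would first compare survival with and without that gene in the existing prey. Consider what produces that difference.

As a simple model, write the drop in log prey count as L = B + k1(1 − p1) + k2(1 − p2). Here B is killing by other effectors, each k is a domain's effect on unprotected prey, and each p is its immunity protein's protection, from zero to one.

Restoring the second gene changes L by k2 × p2. If the producer's species resists domain two independently of immunity, k2 is zero, and even perfect protection is invisible. Neither replication nor proof of secretion helps. The frequency of such resistance is unknown, so it needs testing.

We therefore need prey with positive k2. Screen laboratory E. coli by expressing the wall-targeting domain in its periplasm. Foreign prey, however, can make B overwhelming, so remove the attacker's other antibacterial effectors and confirm continued Hcp secretion. Finally, isolate each term by delivering single-domain truncations into both species carrying neither, either or both genes. Rescue by only one gene identifies that domain's partner.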